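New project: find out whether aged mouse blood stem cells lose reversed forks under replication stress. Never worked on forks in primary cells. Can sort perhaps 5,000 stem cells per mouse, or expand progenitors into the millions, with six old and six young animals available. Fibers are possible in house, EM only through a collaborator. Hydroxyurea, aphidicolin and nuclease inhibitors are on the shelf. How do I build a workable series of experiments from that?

I'd use fibers on sorted stem cells as the main experiment and save EM for expanded progenitors, since it needs millions of cells.

First, practice on spare young marrow until you can spread 1,000 to 2,000 cells per slide. Label with 25 µM CldU and then 250 µM IdU for 20 to 30 minutes each, followed by 4 mM hydroxyurea for three to five hours, checking viability. A falling IdU/CldU ratio indicates degradation. Include a BRCA2-deficient line as a positive control.

Next, process four young and old pairs side by side. Stem cells are mostly quiescent, so culture them with SCF and TPO for about 36 to 48 hours, checking S-phase entry with EdU because old cells can lag. Split each sort into untreated, hydroxyurea, and hydroxyurea plus 50 µM mirin. Aim for 100 to 150 fibers per condition, scored blind, with the mouse as your replicate. Unlabeled carrier cells help limit losses. Expand and freeze progenitors from every animal.

If old cells show degradation, use the remaining two pairs to confirm it, adding aphidicolin, or a DNA2 inhibitor if mirin failed. Then test whether SMARCAL1 knockdown rescues it in progenitors, which would implicate reversed forks.

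Commit to EM only if expanded progenitors retain the phenotype. Fewer reversed forks and shortened tracts under the same treatment, both restored by nuclease inhibition, would support degradation. Low reversal with intact tracts would suggest they rarely formed, even if mirin raises the count, since mirin also suppresses gaps behind forks and might steer forks toward reversal.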